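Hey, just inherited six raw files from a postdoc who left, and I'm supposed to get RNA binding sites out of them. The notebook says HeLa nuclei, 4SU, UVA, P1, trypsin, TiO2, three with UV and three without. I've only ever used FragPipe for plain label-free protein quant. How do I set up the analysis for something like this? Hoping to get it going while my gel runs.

I'd use NuXL, a free OpenMS tool built for this. Your peptides carry RNA remnants that break apart during fragmentation, so your usual FragPipe workflow would miss most of them.

While the gel runs, convert the files to centroided mzML with msconvert and install an OpenMS release that includes NuXL. Choose its 4SU RNA preset, reviewed human UniProt plus contaminants and decoys, trypsin with two missed cleavages, and up to two nucleotides. If the preset lacks it, add 4SU with two phosphates, minus H2S (C9H12N2O11P2, +385.9916 Da), which can be the commonest adduct even though P1 leaves monophosphates. For high-resolution data, start at 10 ppm for precursors and 20 ppm for fragments. Allow methionine oxidation, and fix carbamidomethyl cysteine only if the samples were alkylated. Try one UV file and one control first, and see which adducts dominate, as this may vary between preps.

If installing is a hurdle, use a labile mass offset search in FragPipe. Enter 0, 385.9916, 306.0253 and 340.0130, then each of the last two plus A (329.0525), C (305.0413), G (345.0474) or U (306.0253). Set a fragment remainder of 94.0167. TiO2 enriches phosphopeptides too, but search for those separately, since phosphorylation plus 306.0253 weighs the same as the diphosphate. If little matches, an open search will show which adducts you have.

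Filter crosslinks to 1% FDR separately from ordinary peptides, and leave match between runs off. The controls should be nearly empty, and the UV hits rich in proteins such as hnRNPs. Keep sites found in at least two UV replicates, naming a residue only when shifted fragments pin it down.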